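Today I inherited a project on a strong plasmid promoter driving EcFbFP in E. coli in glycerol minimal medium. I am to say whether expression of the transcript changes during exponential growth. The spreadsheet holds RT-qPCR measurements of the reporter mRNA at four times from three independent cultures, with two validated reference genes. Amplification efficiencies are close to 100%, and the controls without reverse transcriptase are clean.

The measurements are of RNA, and that settles how I should treat them. This construct and medium would worry me if I had been given fluorescence/OD, because abundant EcFbFP can lose signal while transcription holds steady. That happens partly through protein degradation and possibly through a lack of flavin. Neither the survival of the protein nor its cofactor loading enters an RT-qPCR reading, so I can use standard relative quantification.

I'll average the technical replicates first. For each sample, I'll subtract the mean Cq of the two reference genes from the reporter Cq to get ΔCq. Subtracting the same culture's first time point gives ΔΔCq, and relative abundance is 2^(−ΔΔCq). The efficiencies justify using a base of two.

Next I'll fit −ΔΔCq against time for each culture and report the mean slope with a confidence interval across the three cultures. If it is clearly negative, I'll say that transcript abundance falls, remembering that abundance reflects both synthesis and RNA turnover. Answering this question requires no replacement reporter or Western blot.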